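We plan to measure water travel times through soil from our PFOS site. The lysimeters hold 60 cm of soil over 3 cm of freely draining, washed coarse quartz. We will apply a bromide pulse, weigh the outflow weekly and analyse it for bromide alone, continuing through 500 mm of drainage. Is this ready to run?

A dilute solute will be crossing a bed assumed to be inert, and such beds can store what you hope to collect. With PFOS, air-water interfaces in drained sand can add roughly 65 mm of drainage per centimetre to the arrival time, making the soil seem more retentive than it is.

That requires a solute that accumulates at those interfaces, however, and you are measuring only bromide. It is a small inorganic ion with no surfactant character and negligible affinity for clean quartz, so it travels with the water. The drained bed holds just a few millimetres of that, which is trivial beside the soil's storage. Keep the sand, apply the pulse and interpret the curve as usual.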